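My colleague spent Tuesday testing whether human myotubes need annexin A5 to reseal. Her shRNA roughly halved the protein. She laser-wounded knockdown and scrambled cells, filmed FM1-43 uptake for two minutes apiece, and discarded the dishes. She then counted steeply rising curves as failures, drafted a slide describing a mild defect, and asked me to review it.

The defect may be larger than she thinks. With incomplete depletion, perhaps half the curves give no verdict, and those cells may die later. She should repeat on gridded dishes, map every target, and compare the fraction of all wounded cells gone after an hour. Transducing after differentiation starts avoids the fusion block that annexin loss can cause. Because other groups report mixed results, she should test whether disappearance tracks failed repair here: clear dye failures should vanish, uninjured cells should stay, and attached cells should be alive.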